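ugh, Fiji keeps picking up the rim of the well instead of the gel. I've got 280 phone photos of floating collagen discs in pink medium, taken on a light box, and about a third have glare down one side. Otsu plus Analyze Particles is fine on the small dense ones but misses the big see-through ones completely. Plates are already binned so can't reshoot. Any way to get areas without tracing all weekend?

Crop out the rim first, then use a pixel classifier, since Otsu can't separate gels that are nearly as bright as the medium. If framing is consistent, have a macro place a circle just inside the wall and run Clear Outside. If it varies, make the macro pause while you fit the circle to the well. Record its diameter to scale each photo.

Train ilastik, or Labkit within Fiji, on about 12 masked images, including plenty of faint and glaring ones. Label gel, medium and glare separately, with edge and texture features switched on. Batch process the lot, then run Fill Holes and Analyze Particles on the gel class with a minimum size. Convex Hull will repair small bites taken out by glare. Save outline overlays so you can flick through for failures.

For those, click five or more points around the visible edge with the multipoint tool and use Fit Circle, or drag an ellipse over oval gels. The green channel often gives the best contrast in pink medium. Check about 20 automated results by hand across the size range, since undersizing faint gels would exaggerate contraction.

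If training isn't working within an hour, fit ellipses to everything, with a macro opening and measuring each image. At 15 seconds apiece, that's 70 minutes.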